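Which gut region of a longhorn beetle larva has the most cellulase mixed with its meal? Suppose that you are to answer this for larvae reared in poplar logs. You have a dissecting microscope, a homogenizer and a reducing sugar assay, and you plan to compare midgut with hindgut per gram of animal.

**Why might grinding each region whole give the wrong answer?**

It counts activity in and on the wall together with activity in the meal. In adult *Odontotaenius disjunctus* fed oak, intact midguts rank highest, but some four-fifths of their activity remains with the wall, and the combined hindgut comes out ahead on contents, though less certainly for cellulase than xylanase. A different species, stage and diet may behave differently, so begin with contents and measure the split.

**How should you prepare and assay the samples?**

Weigh two larvae per replicate and separate the regions. Determine each region's pH in your species. Then comes the essential step: slit each pair of segments lengthwise in 100 µL of buffer at that pH, open any peritrophic membrane, and move contents and walls into different tubes. Include all the chewed wood, which can carry substantial activity.

Sonicate the contents and spin them at 20,000 × g at 4°C for 10 minutes, keeping the liquid. Wash the solids three times in 100 µL of protease inhibitor solution, leave them in 100 µL of CelLytic B for 10 minutes on ice, and spin briefly for a second extract.

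Add 30 µL of each extract to 200 µL of 2% microcrystalline cellulose at the region's pH. After 1 hour at 37°C, determine reducing sugars. Add the extracts' activities per gram of larva, and combine any hindgut compartments. Process the walls likewise.

**What should you check, and what should you report?**

Confirm that contents plus wall come close to intact segments from other larvae. Then calculate each region's luminal share as contents ÷ (contents + wall). If the shares are alike, whole segments will serve for future rankings. For this project, rank enzyme capacity by contents and show wall activity in its own column.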